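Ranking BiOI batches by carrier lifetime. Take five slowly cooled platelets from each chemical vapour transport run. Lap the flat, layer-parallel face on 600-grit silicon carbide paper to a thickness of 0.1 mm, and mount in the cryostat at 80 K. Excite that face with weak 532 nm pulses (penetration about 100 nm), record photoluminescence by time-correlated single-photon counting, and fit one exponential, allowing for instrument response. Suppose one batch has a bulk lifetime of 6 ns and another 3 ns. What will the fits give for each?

Let's start with what the laser sees: the top 100 nm or so, plus however far carriers diffuse. Could dangling bonds govern the decay there? BiOI's layers meet at iodine-terminated van der Waals gaps, so a cleanly cleaved face breaks no strong bonds and should be fairly benign. Shallow excitation alone needn't defeat us.

But we have lapped that face. Lapping comes from hard semiconductors such as silicon and gallium arsenide, and even there we polish and etch away the damage before measuring lifetimes. BiOI is soft and shears easily between layers. Grit roughly 15 µm across will smear, fold and fracture it, leaving dislocations and broken layer edges to a depth of probably micrometres. The damage would need to be well under 100 nm deep for us to see past it, so essentially every carrier is born among defects we made. If these add a rough 0.3 ns loss time, 6 and 3 ns become 0.29 and 0.27 ns.

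We should therefore expect weak, non-exponential emission and similarly short fits for both batches, probably sub-nanosecond and perhaps instrument-limited. Any ranking will mostly reflect the lapping. We should instead use as-grown faces, or cleave unlapped platelets with tape, and check that a second cleave gives the same lifetime.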